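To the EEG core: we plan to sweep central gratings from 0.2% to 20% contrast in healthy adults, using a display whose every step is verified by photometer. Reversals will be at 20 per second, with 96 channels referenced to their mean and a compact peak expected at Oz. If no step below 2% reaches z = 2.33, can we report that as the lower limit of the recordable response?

Most people would ask whether the screen can render such faint gratings, but your photometry covers that. Our concern is that a spatially narrow signal is being judged against an array-wide mean. Detection limits depend on whatever noise survives subtraction, and a broad baseline lets regional noise through while contributing artifacts of its own.

Posterior background could therefore bury a real response at 1%, and you would publish a limit that is too high.

A local reference can raise z-scores and make these thresholds more repeatable, because the shared noise it cancels can outweigh the response it removes. After repairing bad channels and confirming the peak, subtract the mean of Oz, O1, O2, POz and Iz. Including Oz is harmless: it becomes 0.8 times its difference from the four neighbors' mean, and that factor cancels in z. Run both references on the same recordings, and report each limit with the reference that produced it.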